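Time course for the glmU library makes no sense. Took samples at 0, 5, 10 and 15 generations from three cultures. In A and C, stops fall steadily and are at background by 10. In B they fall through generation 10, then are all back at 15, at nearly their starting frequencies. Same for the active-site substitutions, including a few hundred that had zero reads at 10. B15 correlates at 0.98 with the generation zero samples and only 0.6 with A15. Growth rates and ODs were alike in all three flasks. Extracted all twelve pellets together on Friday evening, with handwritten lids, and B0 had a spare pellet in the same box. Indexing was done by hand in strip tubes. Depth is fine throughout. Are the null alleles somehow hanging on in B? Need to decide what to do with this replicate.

No, B15 is almost certainly generation zero material, and my best bet is that I extracted the spare B0 pellet in its place. A suppressor or revertant would rescue a few lineages, but it could not restore every null to its starting frequency, including hundreds undetected at generation 10. B was also selecting normally until then.

There are three places this could have happened, likeliest first:

- I picked up the wrong pellet. I'll check the box first, because finding B15 still there and the spare B0 gone settles it. Then I only need to extract the real pellet.
- I put generation zero DNA into the B15 indexing reaction. In that case, a fresh PCR from the B15 extract will show depleted stops, and I can sequence that instead.
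- I misassigned an index or swapped two samples. I'll check the sample sheet against the strip layout and plot all twelve samples against each other. A straight swap would leave one supposed generation zero sample looking like generation 15.

If the box is ambiguous, I'll re-amplify from the B15 extract with fresh indexes, alongside B0 and A15 as controls. A shallow run is enough, since I only need the overall stop fraction. If B15 still looks like input, the extract itself is wrong and further PCR won't help. A leftover pellet or glycerol stock from that harvest would be the only way to recover it.

Meanwhile, I'll keep replicate B and drop only B15, recording why. Once I've confirmed that B0, B5 and B10 track A and C, I'll fit B's slopes from those three points and check the rankings against a fit of all three cultures through generation 10. The nulls are at background by then anyway, so I only lose some precision on mild defects, which doesn't justify repeating the time course.

Next time I'll use printed labels, box the spares separately and index with a multichannel from a written plate map.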